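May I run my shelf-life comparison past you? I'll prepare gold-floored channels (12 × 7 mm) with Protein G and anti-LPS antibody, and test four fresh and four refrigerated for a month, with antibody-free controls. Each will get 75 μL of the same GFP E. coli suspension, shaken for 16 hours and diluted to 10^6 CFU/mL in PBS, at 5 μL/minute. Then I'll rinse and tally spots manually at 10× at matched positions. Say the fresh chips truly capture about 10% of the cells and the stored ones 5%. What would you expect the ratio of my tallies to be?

Following the cells through, each chip receives about 75,000 CFU over 15 minutes. Most leave in the outflow or rinse, with about 7,500 retained on a fresh chip and 3,750 on a stored one. Across 84 mm², that is roughly 90 and 45 per mm², or tens to a few hundred per 10× field. Spots will lie on the order of 100 μm apart, so overlap won't compress the difference.

Some cells will stay in the tubing, and after 16 hours some will be dim or paired. These losses alter the absolute tally, but both groups get the same suspension and handling, so they should cancel in the ratio. Matched positions likewise take care of any gradient from the inlet, and capturing 10% depletes the stream too little to change its shape much.

Nonspecific sticking could pull the ratio towards one if it adds to those capture figures. However, a background as large as a tenth of the fresh signal would only bring it to about 1.8, and your antibody-free chips let you subtract it.

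I would expect fresh to stored tallies of about 2:1, perhaps slightly less before background subtraction.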